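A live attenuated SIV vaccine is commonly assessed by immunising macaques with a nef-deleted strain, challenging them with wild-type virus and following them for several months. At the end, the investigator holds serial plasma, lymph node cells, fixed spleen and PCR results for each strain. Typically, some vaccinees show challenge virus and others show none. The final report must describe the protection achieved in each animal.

PCR alone can overstate protection, since virus may enter, make protein and then fall below detection. The protein absent from the vaccine provides a second record of that event.

Stimulate mesenteric lymph node cells with overlapping Nef peptides, excluding any fragment the vaccine retains. Measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 cells, and subtract the medium-only percentage. Begin with a 0.01% cutoff, increasing it when counts are low or controls exceed it. In parallel, stain spleen for wild-type Nef and score it blind. Always perform both assays, as memory can persist after antigen disappears.

Report aviraemic animals with reproducible responses, staining or trace challenge nucleic acid as having probable controlled or cleared infection. Keep them distinct from viraemic animals and from those with no evidence of infection. Incomplete negatives remain indeterminate.

Supporting evidence is sparse, so include unchallenged vaccinees to check for false positives. Traces do not prove continuing replication, nor does their absence prove sterilising immunity. The approach fails if the vaccine has repaired its deletion.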